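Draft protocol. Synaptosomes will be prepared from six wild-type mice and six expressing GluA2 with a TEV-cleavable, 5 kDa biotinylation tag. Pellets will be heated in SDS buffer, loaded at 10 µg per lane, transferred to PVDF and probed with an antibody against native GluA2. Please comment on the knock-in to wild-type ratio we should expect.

Comments. This ratio sets a modified molecule against an unmodified one. Unless the method sees both equally well, such a ratio mixes detectability with quantity.

Yours may come out low, since even this short tag can smear GluA2 and weaken its signal without any loss of protein. The reason isn't understood. You could mistakenly infer that synapses are short of receptor, so revise as follows.

1. Solubilize in mild detergent, without SDS, heat or cysteine-alkylating inhibitors.
2. Split all twelve samples into TEV and mock aliquots.
3. Incubate at 30°C, pH 8, with 1 mM DTT, starting with one hour and 1:50 enzyme to protein by mass. Increase until the receptor is tag-free.
4. Denature, run the four conditions together, and quantify whole band regions against loading.
5. Report the cleaved ratio as abundance.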